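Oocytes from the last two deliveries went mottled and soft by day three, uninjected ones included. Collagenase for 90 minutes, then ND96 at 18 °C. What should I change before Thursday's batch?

Cut the collagenase first, as overdigestion is my best bet. Try 1 to 2 mg/mL in calcium-free OR2 at room temperature, with the ovary teased into small clumps and gently rocked. Check from 30 minutes and stop when about half the oocytes are free, finishing with forceps if necessary. Lots vary in strength, so a new bottle can make 90 minutes too long. Wash at least five times in calcium-free OR2 before moving to ND96, because calcium boosts any remaining enzyme.

Next most likely is contamination, especially if the medium clouds or deaths spread between neighbours. Make fresh, filtered ND96 at pH 7.5 with 1.8 mM calcium, 2.5 mM pyruvate and 50 µg/mL gentamicin. If you already use gentamicin, add 50 µg/mL tetracycline. Keep the cells well spaced, change the medium and remove casualties daily, and check the incubator with a min/max thermometer.

The ovaries themselves could also be poor. On Thursday, process the tissue on arrival and compare about twenty oocytes each from the short digest, your usual digest and manual isolation without enzyme. If only the long digest fails, you have your answer. If all three fail in clean medium, ask the supplier about the frogs and shipping temperature, and borrow oocytes or order ready-prepared ones.

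Meanwhile, inject early enough to record on day two if expression allows.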